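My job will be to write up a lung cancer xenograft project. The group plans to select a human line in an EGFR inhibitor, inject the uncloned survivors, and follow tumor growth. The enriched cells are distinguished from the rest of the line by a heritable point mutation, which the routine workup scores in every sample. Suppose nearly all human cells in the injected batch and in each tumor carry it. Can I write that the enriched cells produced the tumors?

Data like these come from two rounds of growth under different conditions. The drug first raises the share of certain cells in the dish, without necessarily removing all the others. The mouse then supports whichever injected cells can grow there. The population that leads after the first round need not lead after the second.

That is why an uncloned pool makes me pause. It can keep its selected trait for months with many parental-like cells still present. With MDA-MB-231 selected for invasion, those leftovers give rise to almost all tumors. I would not assume that a drug-selected lung line does the same, but resistance in culture would not rule it out. So I will go through what the attribution requires.

First, I need an inherited marker that distinguishes the enriched cells. The mutation does that, and it stays readable whether or not the cells are under drug.

Second, I need their share of the batch that goes into the animals. The routine workup supplies it, and in the case I am considering it is nearly the whole batch.

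Third, I need their share of each lesion I will describe, with mouse stroma left out. Every tumor is scored, and the share is expressed among human cells, so this is covered too.

Fourth, I compare the two. A large share going in and a small or undetectable one coming out would stop me from crediting the enriched cells with the growth. Here they make up nearly all the human cells at both ends. The population we want to credit is the one recovered.

DNA-content profiles or barcodes would only repeat what the mutation tells me, and there is no depletion to follow up with purified cells. I will put the mutation-bearing fractions beside the growth curves and write that the enriched cells produced the tumors.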